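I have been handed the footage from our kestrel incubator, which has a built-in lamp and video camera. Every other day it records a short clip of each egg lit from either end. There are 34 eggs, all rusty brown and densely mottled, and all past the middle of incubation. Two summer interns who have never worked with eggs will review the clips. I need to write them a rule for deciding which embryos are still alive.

My first thought is to have them look for veins or a blood ring. But mottling can hide both, so living embryos would be called dead. The air space is easier to see, and its border blurs as dead contents break down. I will have them pause each blunt-end clip and judge that border: sharp suggests alive, blurred suggests dead or infertile, and poor footage is unreadable. Evidence for this cue is limited, so I will check it blind on clips of known status. An experienced keeper will recandle any egg before disposal.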